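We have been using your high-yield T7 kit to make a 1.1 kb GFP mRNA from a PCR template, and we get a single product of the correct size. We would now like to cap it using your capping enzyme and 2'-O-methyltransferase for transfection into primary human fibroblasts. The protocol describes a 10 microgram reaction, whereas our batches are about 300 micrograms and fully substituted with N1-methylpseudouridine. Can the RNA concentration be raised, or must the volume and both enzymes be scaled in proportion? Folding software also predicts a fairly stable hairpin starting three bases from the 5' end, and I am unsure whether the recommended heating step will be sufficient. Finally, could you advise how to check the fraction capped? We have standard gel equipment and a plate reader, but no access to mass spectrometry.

I recommend scaling the volume and both enzymes in proportion. For a standard 10 µg reaction in 20 µL, that means 600 µL with 30 times each component. Typical conditions are 0.5 mM GTP and 0.2 mM freshly diluted SAM for 60 minutes at 37 °C, with both enzymes and RNase inhibitor. N1-methylpseudouridine is compatible. More concentrated RNA may work, but validate it on a small scale, because primary fibroblasts respond strongly to uncapped RNA.

The hairpin could reduce capping, and N1-methylpseudouridine may make it more stable than predicted. Heat the RNA in water at 65 °C for five minutes in aliquots of 100 µL or less, then chill on ice before adding buffer. Before committing a batch, compare this at the 10 µg scale with 75 °C for three minutes followed by a two-hour reaction with double the enzymes. If both cap poorly, add a short unstructured leader through your forward primer, or use a co-transcriptional trinucleotide Cap 1 analog with its matching start sequence.

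You can assess capping with your existing equipment:

- For the capped fraction, use RNase H and a DNA/2'-O-methyl chimeric oligo to release a 5' fragment of about 20 to 30 nt. On a 15 to 20% urea polyacrylamide gel stained with SYBR Gold, the capped fragment runs roughly one nucleotide slower. Compare band intensities, with an uncapped control alongside.
- For a rougher estimate, treat with RNA 5' polyphosphatase and then XRN1, which leaves capped RNA intact. Confirm that an uncapped control disappears, since the hairpin could also protect it.
- For function, compare GFP fluorescence 18 to 24 hours after transfecting equal amounts.

Neither gel assay reliably distinguishes Cap 0 from Cap 1. Purify the RNA before transfection, and if well-capped material still causes toxicity, remove double-stranded RNA by cellulose purification, as it can be present despite a single band.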